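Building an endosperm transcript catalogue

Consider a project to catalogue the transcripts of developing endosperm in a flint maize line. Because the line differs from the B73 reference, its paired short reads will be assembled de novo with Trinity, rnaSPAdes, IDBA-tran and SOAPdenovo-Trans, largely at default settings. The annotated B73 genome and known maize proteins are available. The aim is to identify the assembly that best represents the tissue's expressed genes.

Run both RSEM-EVAL and TransRate, but base the choice on full-length recovery and redundancy. In model plants and animals, these scores give nearly opposite assembler rankings on average. A complete assembly can lead RSEM-EVAL despite extensive duplication. A lean, fragmented one can beat, under TransRate, a rival with twice as many full-length genes. Adopting one score thus goes most of the way toward deciding the catalogue.

Begin by filtering every candidate to the same minimum length, say 200 bases, and scoring with the same reads. Findings are mixed across laboratories, with the scores sometimes agreeing, so look at whether one score's favorite actually falls low on the other's list.

Then compare redundancy, using TransRate's fraction of uncovered bases and duplication among BUSCOs, conserved genes expected once per genome. Avoid fixed cutoffs, since genuine maize paralogs and isoforms also raise duplication. High BUSCO completeness cannot exclude redundancy, as duplicates count as complete.

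Assess recovery with rnaQUAST against B73, counting genes almost wholly covered by a single contig. Coverage summed over contigs would conceal broken transcripts. Examine false joins too, since either score can rank an assembly with many near the top.

Where the scores conflict, try the least redundant of the most complete candidates. If you experiment with clustering its contigs, use a copy and remeasure recovery and redundancy. Clustering can remove duplicates, retain completeness and raise TransRate while worsening RSEM-EVAL, so that decline alone is no reason to discard the result.

Is this sure to produce the best catalogue? No. The separate measurements can be relied on to show what each candidate trades away, but taking the leanest of the most complete is only a starting choice worth trying. Start there, publish both scores, and annotate the version whose recovery and redundancy best suit the catalogue.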